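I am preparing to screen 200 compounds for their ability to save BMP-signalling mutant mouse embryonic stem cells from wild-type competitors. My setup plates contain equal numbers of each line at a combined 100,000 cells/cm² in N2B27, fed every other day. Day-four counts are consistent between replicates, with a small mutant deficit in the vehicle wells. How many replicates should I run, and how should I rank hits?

Your plating conditions may already be rescuing the mutants, leaving compounds little to improve. Extra replicates cannot widen that window. These cells survive through the integrated stress response, and elimination depends on extracellular L-proline repressing it. Heavy seeding with infrequent feeding probably strips proline from the medium.

First, reduce the density. Try 10,000, 20,000 and 40,000 total cells/cm² beside your present condition, each with matched monocultures. Experience varies among labs, so verify the benefit in your screening plates. Exchange a fixed volume daily, using about 0.2 mM proline. Do not force death with excess proline, which also harms monocultures.

On days three and four, calculate E = 1 − (mutant fold expansion in coculture / mutant fold expansion in monoculture). Select the density giving the largest E with healthy monocultures. Then check that 20 nM halofuginone, which activates the starvation response, rescues the mutants.

Use the separation and variability of vehicle and halofuginone wells to set replication. Rank compounds by how far they lower E, excluding those that simply damage either line alone.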